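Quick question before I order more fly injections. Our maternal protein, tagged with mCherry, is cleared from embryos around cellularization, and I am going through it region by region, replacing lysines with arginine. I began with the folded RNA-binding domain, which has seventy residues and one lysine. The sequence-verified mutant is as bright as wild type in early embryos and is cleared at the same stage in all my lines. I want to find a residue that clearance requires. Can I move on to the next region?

You can. Normal clearance is ambiguous when a construct carries several replacements, because one may stabilize the protein while the others undo that gain. In that event you would go back and try the sites separately. Your domain contains just one lysine, so you have already made the single mutant, and there are no accompanying changes to hide its effect. Record that this residue is not individually required for clearance, which leaves open whether it shares the job with others, and order the injections for the next region.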